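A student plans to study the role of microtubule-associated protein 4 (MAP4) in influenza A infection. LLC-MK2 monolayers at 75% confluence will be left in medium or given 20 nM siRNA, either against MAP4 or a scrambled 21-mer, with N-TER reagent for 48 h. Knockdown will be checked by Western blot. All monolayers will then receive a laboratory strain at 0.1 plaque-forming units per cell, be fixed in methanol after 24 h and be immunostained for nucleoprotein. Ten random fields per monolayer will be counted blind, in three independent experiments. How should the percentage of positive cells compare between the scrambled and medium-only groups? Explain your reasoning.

Let's start with what separates these two groups. The scrambled cells receive a peptide carrier and a short RNA duplex with no intended target. MAP4 should be unchanged, so any difference would have to come from the treatment itself.

Could the duplex trigger an antiviral state? Influenza is sensitive to interferon, and at 0.1 plaque-forming units per cell over 24 hours, any secondary spread could amplify an effect. But we would need a real interferon response that persists until infection, two days after transfection. A standard synthetic 21-mer is too short to activate MDA5 or PKR efficiently and lacks the 5′ triphosphate that RIG-I favours. Certain sequences stimulate TLR7 or TLR8, but that mainly concerns immune cells, and we have a kidney epithelial line given a modest 20 nM. A sizeable response is unlikely.

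Could N-TER itself alter susceptibility? A membrane-active peptide might disturb endosomal entry or injure cells. However, uptake occurs largely in the early hours, and we infect at 48 hours, when both monolayers should be about confluent. Because we score a percentage, minor cell loss hardly matters. We would need lasting toxicity, which is unlikely at a normal working dose and would probably show as a rounded or thinned monolayer.

So we expect about the same percentage of nucleoprotein-positive cells in the scrambled and medium-only groups, within ordinary experimental scatter. That agreement would show that transfection has left the baseline intact, and we would then judge the MAP4 knockdown against the scrambled group.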